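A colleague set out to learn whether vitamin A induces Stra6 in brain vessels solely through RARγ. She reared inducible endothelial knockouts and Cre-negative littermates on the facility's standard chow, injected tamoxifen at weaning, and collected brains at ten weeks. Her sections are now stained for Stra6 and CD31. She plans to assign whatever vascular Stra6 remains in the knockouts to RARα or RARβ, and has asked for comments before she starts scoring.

That reading could credit other receptors with expression that RARγ itself started. Chow supplies roughly 15,000 IU/kg vitamin A, so Stra6 was induced well before tamoxifen. It can remain for many weeks, which makes a longer wait an unreliable fix. She should keep these brains as a maintenance comparison and raise a cohort in which deletion precedes induction.

1. Put the next pregnant dams on vitamin A-free food at embryonic day 14 and continue through nursing. Starting at weaning is untested and may be defeated by liver stores, while merely lowering the vitamin then does little in strongly expressing regions.
2. Wean onto the same food at three weeks, watching growth and health.
3. At four weeks, inject both genotypes intraperitoneally with 2 mg tamoxifen daily for three days.
4. At five weeks, supply a matched diet with 14,000 IU/kg vitamin A to bring control expression back. Leave some mice of each genotype depleted.
5. Perfuse at six weeks, keeping the brainstem attached. Allow six or seven refed mice per genotype.
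6. In the rostral medial accumbens shell and posterior ventral cochlear nucleus, measure the percentage of CD31-positive vessel length carrying Stra6. Score strong staining separately from weak, since it should show most of the difference. Meninges and choroid plexus should stain on either diet.
7. Confirm that depleted mice have little signal and that refed controls match continuously supplemented mice. If not, adjust the feeding periods.
8. Take induction as refed minus depleted signal, and calculate dependence as 1 − (knockout induction / control induction).

She must verify deletion before attributing any remaining induction to another receptor. The evidence behind this schedule is limited to immunostaining, with age and dietary history as possible confounders, and survival of old protein has not been shown directly. Her conclusion should concern induction, as established expression may be maintained differently.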